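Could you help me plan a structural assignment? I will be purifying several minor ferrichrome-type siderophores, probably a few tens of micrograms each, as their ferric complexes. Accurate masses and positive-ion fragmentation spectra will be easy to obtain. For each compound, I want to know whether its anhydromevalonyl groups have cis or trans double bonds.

Side-chain geometry shows in the fragments of the iron-free molecules, but apparently not in those of ferric complexes. Trans desferrirubin readily loses internal hydroxyornithine, while cis desferrirhodin mainly loses acyl groups.

Therefore, demetallate a trial portion and check its recovery. Use 8-hydroxyquinoline in water at 60 °C for 30 minutes, followed by five chloroform extractions and C18 HPLC of the aqueous phase. Fragment [M+H]⁺ at high resolution, running both of those standards at the same settings.

Read a prominent 130.074 Da loss as trans, keeping it separate from acyl plus water at 130.063 Da. Repeated 112.052 Da losses favor cis only when they dominate and hydroxyornithine loss is weak.

The cause remains an open question. A rearrangement might require trans geometry, or easy departure of cis groups might crowd out a shared pathway. Neither possibility alters your plan.

Beyond that pair and trans epichloënin A on one instrument, the rule is unproven, particularly for other cis or mixed compounds. Give provisional assignments to compounds that match one of two clearly distinct standards, and collect about a milligram of each remaining compound for NMR.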